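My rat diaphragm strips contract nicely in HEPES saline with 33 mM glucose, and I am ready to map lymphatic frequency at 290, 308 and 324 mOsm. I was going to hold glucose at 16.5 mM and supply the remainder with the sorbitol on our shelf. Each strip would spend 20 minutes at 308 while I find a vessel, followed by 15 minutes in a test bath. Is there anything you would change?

Change the solute and the timing. Sorbitol would slow your control by about a fifth, and its dose would vary along with osmolarity. Add 1, 16.5 or 33 mM mannitol to your 16.5 mM glucose base instead.

Mannitol holds frequency reliably for only about 20 minutes, which your search would consume. Find the vessel in glucose-only saline, then record 5 minutes of mannitol baseline and 15 of test.

Beforehand, check your glucose against about 5 mM for suppression. At a non-suppressive level, confirm that mannitol controls track glucose-only strips.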